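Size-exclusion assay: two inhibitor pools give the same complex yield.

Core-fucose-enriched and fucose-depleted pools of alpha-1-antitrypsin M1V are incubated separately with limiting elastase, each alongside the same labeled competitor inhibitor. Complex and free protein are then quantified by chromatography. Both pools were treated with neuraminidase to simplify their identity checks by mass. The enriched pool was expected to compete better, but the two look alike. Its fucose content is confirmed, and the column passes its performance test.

Repeat the assay with undigested portions of both pools before changing the column or rejecting the material. Equal performance is expected after desialylation of M1V. Core fucose appears to favor elastase capture indirectly, by positioning sialylated glycan tips near the reactive center loop. Confirming that the fucose survived therefore says little about whether its effect survived, whichever detector you use.

1. Split each pool into neuraminidase-treated and mock-treated portions, and confirm complete digestion.
2. Keep inhibitor, competitor and substoichiometric elastase amounts identical.
3. Calculate R = complex signal/free signal for the test inhibitor, then F = R(enriched)/R(depleted) for each treatment. Run at least three independent experiments.
4. Share a reference wherever F and its uncertainty lie within your tolerance around one. Otherwise, keep separate references.

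An advantage confined to the mock-treated pair points to digestion as the cause. Incomplete enrichment will dilute any difference, and pools may differ in other sugars, so check their composition. Validate other inhibitors individually, because desialylated alpha-1-antichymotrypsin retains glycan effects on chymotrypsin capture.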